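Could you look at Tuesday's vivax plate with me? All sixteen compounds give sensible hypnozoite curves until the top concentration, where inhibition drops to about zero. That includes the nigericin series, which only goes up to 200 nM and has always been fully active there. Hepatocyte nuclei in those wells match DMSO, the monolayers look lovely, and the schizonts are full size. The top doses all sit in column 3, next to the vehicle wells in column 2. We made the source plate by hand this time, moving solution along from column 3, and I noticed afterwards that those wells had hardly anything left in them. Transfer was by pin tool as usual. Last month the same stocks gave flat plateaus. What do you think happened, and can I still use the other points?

The pins almost certainly missed the liquid in the nearly empty column 3 source wells, so your top doses were never delivered. That explains why even nigericin looks like DMSO. Probably too little was loaded to allow for the onward transfer.

The other points should be usable:

- Exclude column 3 for all sixteen compounds, record why, and refit.
- Compare EC50s with last month's. Agreement supports the dilutions, whereas a shared shift suggests wrong transfer volumes and calls for a repeat.
- Repeat any compound whose plateau depended on the top dose.

Next time, load column 3 with the final volume plus the transfer volume, such as 30 µL to move 10 and leave 20. Spin the plate and check the levels before pinning.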